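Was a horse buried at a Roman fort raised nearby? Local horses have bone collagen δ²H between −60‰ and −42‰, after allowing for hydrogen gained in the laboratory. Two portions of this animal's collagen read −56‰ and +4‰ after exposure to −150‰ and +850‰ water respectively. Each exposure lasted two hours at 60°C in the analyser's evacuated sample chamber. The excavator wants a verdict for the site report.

The verdict depends on how much of each reading the water supplied. Call that share f and the horse's retained value N. Taking the fractionation factor as 1, each reading T from water W obeys T = fW + (1 − f)N.

Subtracting the two readings eliminates N, so f = ΔT/ΔW = 60/1000 = 0.06. Solving for N gives (T − fW)/(1 − f) = (−56 + 9)/0.94 = −50‰. The horse is compatible with local rearing, provided the baseline was measured comparably.

A literature fraction of 20% would instead give (−56 + 30)/0.80 = −32.5‰ and falsely suggest an import. The customary 17–25% mainly describes offline preparation, which may let water re-adsorb. It is a poor guide even when scaled down for mild heating, because this online treatment usually exchanges roughly 5–10%, most often near 6%.

That expectation may not hold in every laboratory, as reports vary. Check it by running paired portions of the local horses with standards, and correct each animal with its own f.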